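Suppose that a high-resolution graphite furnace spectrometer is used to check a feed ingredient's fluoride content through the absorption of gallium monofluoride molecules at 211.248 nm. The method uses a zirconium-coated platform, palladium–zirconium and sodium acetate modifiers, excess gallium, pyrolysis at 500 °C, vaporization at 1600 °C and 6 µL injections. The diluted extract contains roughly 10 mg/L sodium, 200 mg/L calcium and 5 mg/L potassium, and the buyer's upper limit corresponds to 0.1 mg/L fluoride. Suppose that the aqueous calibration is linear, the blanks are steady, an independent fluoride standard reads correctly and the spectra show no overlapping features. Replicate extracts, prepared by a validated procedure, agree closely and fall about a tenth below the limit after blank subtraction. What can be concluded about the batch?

The instrument records absorption by gallium monofluoride, so the result depends on the fraction of fluorine that becomes that molecule in the furnace. Reading about 0.09 mg/L from an aqueous curve assumes that this fraction is the same in extract and standards. Suppression of just ten percent would erase the apparent margin.

Spectral overlap is an unlikely source of error because the spectra are clean. Steady blanks and a correct independent standard deal with contamination and calibration error, while the validated preparation makes incomplete extraction unlikely. However, none of these tests molecule formation in this extract, and close replicates would all share any bias.

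Sodium and potassium should matter little, since their concentrations are low, their fluorides are less strongly bound than gallium monofluoride, and sodium is already added as a modifier. Calcium is different. At 200 mg/L it is 5 mmol/L, against about 5 µmol/L fluoride, so each injection delivers 30 nmol of calcium with only 30 pmol of fluoride. Calcium can retain fluoride as involatile calcium difluoride during drying and pyrolysis, and it also forms a gaseous monofluoride with a bond strength approaching that of the gallium molecule. Gallium must therefore compete with a thousandfold excess of calcium, and being in excess over fluoride does not ensure that it wins. Any diverted fluorine would lower the signal without leaving a feature at 211.248 nm. Some suppression seems likely, although its size cannot be calculated from these details.

The batch cannot yet be declared compliant, nor has it been shown to fail. There is a substantial risk that calcium is making an over-limit sample read low, since twenty percent suppression would mean a true value near 0.11 mg/L. Fluoride should be remeasured by standard additions to the same extract, at constant dilution and within the linear range, and the batch accepted only if that result, with its uncertainty, lies below the limit.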